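Electron microscopy is used to check whether a plant geminivirus has built its proper particle of two fused shells. Two separate shells, probably tethered by DNA, have much the same outline, so counting every pair exaggerates correct assembly.

Pore-sizing software measures the distance to the nearest fluorescent gel. A gel droplet trapped inside a pore is taken for a wall, and the pore reads too small. Both methods accept an object on appearance alone.

Exercise.

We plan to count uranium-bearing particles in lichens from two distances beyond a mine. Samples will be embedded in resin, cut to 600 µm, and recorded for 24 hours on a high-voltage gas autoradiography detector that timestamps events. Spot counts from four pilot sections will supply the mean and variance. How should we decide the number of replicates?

Solution. The calculation treats anything shaped like a spot as a particle. Whenever unrelated processes make the same shape, they enter the tally too. Like the unfused shells and trapped droplets, air pockets are mimics: in sections thicker than about 100 µm they can give weak hotspots, probably by electrical discharge. Embedded lichen may do likewise, inflating the pilot mean and making its variance partly a measure of embedding quality.

Screen the pilot before calculating anything. Unlike shells, these objects are best sorted by their behaviour over time, since spectra are unreliable and pockets follow the section when it is moved. Polish below 100 µm if possible, blow off dust, and divide each spot's counts into about 25 equal time bins. Uranium particles are steady, pockets tend to rise for 4–10 hours and level off, and dust or electronic discharges fade. Calculate replication from the steady spots, listing unresolved ones separately.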